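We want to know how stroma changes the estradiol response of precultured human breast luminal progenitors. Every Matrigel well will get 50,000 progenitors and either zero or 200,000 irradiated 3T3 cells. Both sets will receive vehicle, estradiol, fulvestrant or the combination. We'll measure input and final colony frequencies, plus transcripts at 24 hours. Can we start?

Fibroblast overgrowth is the usual fear, but irradiation stops yours from multiplying.

What catches my eye is a vehicle group with a biologically active ingredient. When that is the only reference, its activity goes unseen and is deducted from the treatment's. It happens in conditional knockout mice whose inserted DNA has already disabled the gene in the controls. Similarly, feeders can lift progenitor frequency and probably mask estradiol, which is why the hormone is best tested on densely seeded progenitors alone.

Your zero-fibroblast set already provides that test, at matched epithelial density. Any blunting in the other set is the stromal effect that you're after.

Start as planned. Labs disagree about these responses, so read yours from each set's own hormone-to-vehicle ratio. Assess PGR, GREB1, H19 and ESR1 as a group. PGR generally goes up, but don't fail a culture just because it and TFF1 don't.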